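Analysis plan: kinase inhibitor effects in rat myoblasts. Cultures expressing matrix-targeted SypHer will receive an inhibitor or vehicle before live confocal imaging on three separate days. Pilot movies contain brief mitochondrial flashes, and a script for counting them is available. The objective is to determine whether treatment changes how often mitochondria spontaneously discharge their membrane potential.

Flash frequency equals depolarization frequency multiplied by coupling, the fraction of depolarizations producing a pH flash. Treatment could therefore erase flashes while discharges continue normally.

We will record TMRM and SypHer concurrently, at least once per second, and identify abrupt, reversible drops in TMRM alone. A drop counts as coupled when local SypHer rises above noise within about one frame. Depolarizations per minute and coupling will be calculated per cell and compared separately.

Because evidence across laboratories is mixed, we will first verify that untreated myoblasts show roughly 90% coupling or better.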